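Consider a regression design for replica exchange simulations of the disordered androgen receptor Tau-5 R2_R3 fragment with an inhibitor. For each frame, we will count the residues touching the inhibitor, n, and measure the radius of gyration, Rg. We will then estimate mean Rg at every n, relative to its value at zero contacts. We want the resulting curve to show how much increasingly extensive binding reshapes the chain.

These data arise as one trajectory moves among conformations and contact counts, so the zero-contact point averages whichever conformations occur while the inhibitor is away. Call that mean U, the mean at n contacts R(n), and the mean of a protein-only run A. Then

R(n) − U = [R(n) − A] − (U − A).

The first term is the change we want. The second should vanish at equilibrium, but in solute-tempering simulations of this fragment U exceeds A by about 1 Å. Every bound point thus inherits the same apparent compaction.

Obtaining A requires a separate run with matching protocol and similar length. Estimate U − A with blocking errors. If it exceeds them, show both references and try longer or repeated runs before claiming shrinkage.

Furthermore, a mean is a population-weighted sum, so compact helical states can gain weight while other shifts keep it constant. Detecting that requires the joint distribution of Rg and helicity. Define a compact helical region on the protein-only distribution, and plot both its population and Rg against n, each relative to the protein-only value.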